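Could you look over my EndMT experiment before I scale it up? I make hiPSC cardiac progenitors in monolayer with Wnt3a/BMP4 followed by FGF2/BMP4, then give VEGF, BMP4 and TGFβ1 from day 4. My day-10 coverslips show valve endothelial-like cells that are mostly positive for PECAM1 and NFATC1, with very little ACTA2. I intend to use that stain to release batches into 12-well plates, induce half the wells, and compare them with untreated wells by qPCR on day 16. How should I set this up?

Change the specification medium first. BMP4 and TGFβ1 promote EndMT, which is probably why cells made with them can stain well on day 10 yet turn mesenchymal by day 16 without induction. That would shrink your fold changes. Rederive your batches unless you have shown that they stay stable.

1. Replate day-4 progenitors on Matrigel at 100,000 cells/cm² in E6 with 100 ng/mL VEGF-165, adding 10 µM Y27632 for the first day.
2. Feed every other day to day 10 with E6 and the same VEGF dose. Leave out BMP4, TGFβ1 and FGF2.
3. Keep controls in the full 100 ng/mL VEGF through day 16.
4. From day 10, give induced wells E6 with 100 ng/mL FGF2 and 50 ng/mL TGFβ1 instead of VEGF.

Support comes from one cell line, and other labs report mixed results and different drift timing. Qualify your line by comparing day-10 cells with both day-16 groups. Controls should retain cobblestone shape, PECAM1 and nuclear NFATC1, with no marked rise in COL1A1, POSTN, CDH2 or TWIST1.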